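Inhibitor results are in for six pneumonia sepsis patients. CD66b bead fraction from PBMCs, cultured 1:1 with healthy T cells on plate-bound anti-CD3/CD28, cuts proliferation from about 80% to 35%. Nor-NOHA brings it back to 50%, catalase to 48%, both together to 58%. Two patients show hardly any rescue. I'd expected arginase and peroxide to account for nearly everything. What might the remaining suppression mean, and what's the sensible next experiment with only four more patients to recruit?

Both inhibitors together recover only about half the lost proliferation, so I'd suspect another mechanism, possibly from another cell type. In sepsis, the beads can also capture CD66b-low CD14+ monocytes resembling M-MDSCs, which could suppress through PD-L1, IL-10, IDO or prostaglandins. The alternatives are contact-dependent neutrophil suppression through CD11b/CD18 or PD-L1, and incomplete inhibition.

Before using another patient, check any existing cytospins or flow files for monocytes, especially in the two poor responders. Their share is hard to predict, and they count towards CD66b purity.

For the remaining four, I'd sort the bead fraction into CD66b-high, CD14-negative granulocytes and any CD66b-low CD14+ monocytes, confirming by cytospin. CD15 can separate them poorly in sepsis. Compare the whole fraction (mock sorted), granulocytes alone and granulocytes with monocytes added back at their original proportion, each with and without both inhibitors. Keep granulocyte numbers constant, use one frozen T cell donor, and include T cells with inhibitors alone. Without a sorter, deplete CD14 cells before CD66b selection and recheck composition.

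If rescue becomes nearly complete without monocytes and add-back reverses it, they explain the gap. If pure granulocytes still resist, prioritise a transwell, then CD18 or PD-L1 blockade. Freeze supernatants, since persistently low arginine would suggest inadequate arginase inhibition.

Four patients can show a large, consistent effect but won't establish subgroups, so plot each individually.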